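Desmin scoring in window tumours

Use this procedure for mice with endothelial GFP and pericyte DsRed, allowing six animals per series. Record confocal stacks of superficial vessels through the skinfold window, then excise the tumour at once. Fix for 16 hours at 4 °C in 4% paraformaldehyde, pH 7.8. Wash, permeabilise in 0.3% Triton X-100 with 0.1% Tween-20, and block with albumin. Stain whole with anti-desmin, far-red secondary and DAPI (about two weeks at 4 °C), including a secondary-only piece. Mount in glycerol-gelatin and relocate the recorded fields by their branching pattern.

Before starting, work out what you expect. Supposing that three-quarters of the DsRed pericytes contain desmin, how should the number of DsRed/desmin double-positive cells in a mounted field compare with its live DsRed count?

I'm comparing a living field with one that has been fixed, permeabilised and mounted, so any lost DsRed would lower only my numerator. Could processing erase it? I'd expect some dimming, but cold, slightly alkaline paraformaldehyde generally preserves GFP and DsRed and crosslinks them in place against mild detergents. There is no solvent dehydration, and two weeks in the cold should be tolerable. Since I'm counting cells, they would have to fade into the background to matter, which seems unlikely for clearly labelled pericytes. I'd use phenol-free glycerol-gelatin, only just molten, to keep that margin.

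Am I sampling the same cells? Vessels collapse and tissue shrinks after excision, which would distort counts per area, but matching branch points lets me count along the same segments. Antibody access could also lower the count, although superficial vessels given two weeks of staining are a favourable case.

So I expect the double-positive count to be roughly three-quarters of the live DsRed count, about 75 per 100, perhaps slightly fewer if the dimmest cells drop out. Comparing fixed and live DsRed counts on the matched segments will show any such loss directly.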